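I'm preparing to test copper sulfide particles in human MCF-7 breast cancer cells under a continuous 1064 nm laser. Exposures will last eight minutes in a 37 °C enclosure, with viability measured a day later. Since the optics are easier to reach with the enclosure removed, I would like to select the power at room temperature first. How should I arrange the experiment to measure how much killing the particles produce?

A viability reading after irradiation reflects harm from the particles, from their response to light, and from the light itself. That last contribution can change with the setup. At 808 nm, some mouse glioma and melanoma cultures are harmed at 37 °C by powers that spare viability on the bench and warm the medium there by only about 2 °C. Nobody can tell from that whether MCF-7 cells at 1064 nm behave likewise, so check directly and find your own wattage.

Fit the enclosure and let particle-free cultures reach 37 °C. Expose replicate wells for eight minutes across a range of powers. About a tenth of your intended setting is worth trying as the lowest. At 24 hours, compare viability with unilluminated wells that spent equally long in the enclosure, and identify where it first falls.

Use a power below that point for four groups in every run: untreated, particles alone, laser alone, and particles plus laser.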